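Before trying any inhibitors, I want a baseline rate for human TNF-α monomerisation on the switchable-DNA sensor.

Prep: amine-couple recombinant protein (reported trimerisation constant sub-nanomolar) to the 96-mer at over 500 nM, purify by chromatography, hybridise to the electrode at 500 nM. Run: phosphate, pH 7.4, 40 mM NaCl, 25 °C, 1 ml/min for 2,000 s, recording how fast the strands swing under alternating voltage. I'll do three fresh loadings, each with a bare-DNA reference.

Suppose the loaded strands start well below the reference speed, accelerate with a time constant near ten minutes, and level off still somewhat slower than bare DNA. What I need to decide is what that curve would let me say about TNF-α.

If I imagine this rate proving wrong despite well-behaved references, I first suspect that something other than subunits left the surface. Loss of whole protein-DNA conjugates would also remove drag. But a 96-base-pair duplex should be very stable at 25 °C in this salt over 2,000 s, and the amide linkage will hold. The run covers a little over three time constants, so the change is about 96% complete. A plateau below bare-DNA speed therefore fits a retained subunit much better than steady stripping of the protein.

Next I wonder whether the starting material was really trimeric, which bare DNA cannot tell me. Coupling and loading at 500 nM or more are far above the reported sub-nanomolar constant, so trimers should dominate until washing begins. The fast flow then carries released subunits away, leaving little chance of rebinding.

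The remaining blind spot is the tether. Coupling could alter an interface lysine or anchor two subunits of one trimer. That would have to affect a large share of the molecules to dominate the curve, whereas coupling favours exposed amines and chromatography should remove much of the multiply coupled material. I would expect a modest shift at most.

So I would read the curve as TNF-α trimers dissociating to leave one DNA-bound monomer, with an apparent monomerisation rate of about 1/600 s, or 1.7 × 10⁻³ s⁻¹, and a half-life near seven minutes. That is a usable inhibitor baseline for tethered protein in this buffer at 25 °C. It does not resolve a dimer intermediate or give an equilibrium constant. Flowing in unconjugated TNF-α afterwards should slow the strands again, which would confirm that the retained monomers can reassemble.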